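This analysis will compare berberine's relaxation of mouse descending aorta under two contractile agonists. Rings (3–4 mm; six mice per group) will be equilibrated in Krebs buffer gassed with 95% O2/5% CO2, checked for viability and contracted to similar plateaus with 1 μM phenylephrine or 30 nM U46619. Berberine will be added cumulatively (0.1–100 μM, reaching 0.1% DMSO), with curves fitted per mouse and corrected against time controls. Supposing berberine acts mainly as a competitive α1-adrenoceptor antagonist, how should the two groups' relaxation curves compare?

Phenylephrine holds tone through α1-adrenoceptors, whereas U46619 acts through thromboxane receptors. A competitive α1 antagonist will progressively displace phenylephrine but leave the U46619 stimulus intact. Because the plateaus are matched, a difference in relaxation can be read as agonist selectivity.

DMSO accumulates with each addition and could in principle contribute some relaxation. However, it reaches only 0.1%, which ordinarily has little effect on aortic tone, and both groups receive the same amount. To account for the comparison, it would have to relax one group strongly while sparing the other, which is implausible at that concentration. Spontaneous loss of tone is covered by the time controls.

Phenylephrine-contracted rings should therefore give a sigmoidal, concentration-dependent relaxation, approaching baseline if blockade is sufficient by 100 μM. U46619-contracted rings should stay largely contracted, with any relaxation from secondary actions confined to the highest concentrations, so their EC50 may not be measurable. Berberine should be clearly more potent and more effective against phenylephrine, with the U46619 curve nearly flat or far to the right.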